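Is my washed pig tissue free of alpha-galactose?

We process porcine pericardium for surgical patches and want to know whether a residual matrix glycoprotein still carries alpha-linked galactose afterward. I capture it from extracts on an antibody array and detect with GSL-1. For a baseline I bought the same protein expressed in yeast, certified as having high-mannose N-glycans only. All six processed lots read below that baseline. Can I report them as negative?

The usual approach is to trust a standard that lacks the lectin's textbook ligand, but lacking that ligand does not guarantee a low signal. Yeast glycoprotein with only high-mannose N-glycans can bind GSL-1, as well as ECL and EEL. With GSL-1 or ECL it may even outshine galactosylated protein, so your lots could be positive and still fall below it. This isn't seen in every lab, and the mechanism is unsettled. Check by running your standard beside buffer and unprocessed tissue extract.

Before reporting anything, split each extract. Treat half with α-galactosidase plus α-N-acetylgalactosaminidase, and incubate the other half without enzymes. Confirm removal by an independent method, and use an antibody probe to show that both halves are captured equally. Work at dilutions below saturation.

Your threshold is the mean of replicate digested wells plus three standard deviations, provided those wells sit near buffer. A lot is positive if it clears that threshold and drops after digestion. Because GSL-1 also recognizes alpha-linked N-acetylgalactosamine, confirm galactose itself with α-galactosidase alone or mass spectrometry.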